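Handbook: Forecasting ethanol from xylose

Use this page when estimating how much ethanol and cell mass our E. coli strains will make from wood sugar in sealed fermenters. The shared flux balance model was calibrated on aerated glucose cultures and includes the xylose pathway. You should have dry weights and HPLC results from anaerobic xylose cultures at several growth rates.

Our rates come from concentration changes divided by biomass and time. ATP maintenance is then inferred as whatever ATP the model makes but cannot otherwise spend, so it depends on the calibration conditions. On glucose, it is about 70 mmol/gDW/h in fast aerobic growth but about 20, nearly independent of growth rate, anaerobically.

1. Remove the inherited maintenance, because closing oxygen alone can badly overcharge fermentation. Xylose needs its own fit, so do not assume 20.
2. Block oxygen and fix measured growth and succinate secretion, since both affect the ATP balance.
3. Tune total maintenance until minimum xylose uptake matches each culture. This ties the cost to fermentation's well-established ATP yields.
4. Fit slope and intercept against growth rate, because the line's shape may change too.
5. Enter the intercept as the maintenance lower bound and the slope in the biomass reaction. Adjust ATP, water, ADP, phosphate and protons together for mass balance, preserving building-block ATP.
6. Check against unfitted ethanol, acetate and formate rates, because evidence across labs is mixed even for glucose.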